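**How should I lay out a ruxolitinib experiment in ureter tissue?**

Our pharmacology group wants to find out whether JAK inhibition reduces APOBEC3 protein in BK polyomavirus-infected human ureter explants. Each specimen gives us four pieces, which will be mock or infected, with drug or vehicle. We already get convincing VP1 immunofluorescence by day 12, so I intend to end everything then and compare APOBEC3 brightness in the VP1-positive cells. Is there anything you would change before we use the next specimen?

**Best answer**

APOBEC3 staining in this tissue arises near the end of a slow sequence. Infected cells first make viral proteins. Only later do they undergo lytic changes and get squeezed out of the surface, and that is when the cells around them turn positive. At day 12, or even 14, your vehicle piece may be full of VP1 yet offer almost no APOBEC3 for a drug to suppress. An effective inhibitor would look useless.

1. Move the endpoint for all four pieces to about day 21. This is the essential change. Shedding should leave ample infected cells. If a specimen is unusually generous, add a day 14 set for comparison.
2. Establish that the infected vehicle piece has reached the right stage. You want inclusions, dissolving nuclei and VP1-positive cells exiting an otherwise continuous epithelium. Record these features in the treated piece too, since the drug could alter the infection itself.
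3. Cut at several levels, because the response is patchy, and double-label for APOBEC3 and VP1 or large T antigen. Run known positive material alongside.
4. Use both an APOBEC3A-specific antibody and one against APOBEC3A/B/G. In cell culture, JAK inhibition blocks APOBEC3A induction without detectably affecting APOBEC3B, so the broad stain may persist. Signal with the broad antibody alone suggests APOBEC3B without proving it.
5. Measure infected cells, their virus-negative neighbours and faraway cells separately, each against the corresponding mock. Your VP1 mask would exclude most APOBEC3-positive cells.
6. Adjust for the next donor. If the vehicle piece has viral antigen but neither extrusion nor APOBEC3, wait longer, as long as mocks stay healthy. If its epithelium is mostly gone, stop sooner.

Three weeks is a workable starting point with modest evidence behind it, and donor, dose or strain may shift it, so repeat step 2 every time. Also, staining cannot establish mutagenesis or prove that antigen-negative cells are uninfected.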